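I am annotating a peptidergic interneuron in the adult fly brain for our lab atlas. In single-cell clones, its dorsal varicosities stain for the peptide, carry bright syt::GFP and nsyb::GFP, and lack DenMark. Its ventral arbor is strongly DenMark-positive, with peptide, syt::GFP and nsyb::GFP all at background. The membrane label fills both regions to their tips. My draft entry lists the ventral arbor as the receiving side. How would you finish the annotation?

Enter the ventral arbor as input. That call is doubtful when it rests on syt::GFP alone, because in a peptide-producing cell this reporter can travel mainly with dense-core vesicles and leave small classical synapses unmarked. However, your nsyb::GFP is also at background there, although it labels the dorsal endings well. A dendritic marker with neither vesicle reporter is the expected pattern for a receiving arbor, and some peptidergic brain interneurons do appear well polarized. Record the dorsal varicosities as likely peptide release sites, list the markers used, and move on.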